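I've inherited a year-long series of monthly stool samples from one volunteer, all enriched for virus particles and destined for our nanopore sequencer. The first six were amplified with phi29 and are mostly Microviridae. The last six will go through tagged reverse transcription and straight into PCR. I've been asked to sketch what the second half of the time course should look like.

My first instinct is to draw a collapse, since there's no phi29 and no second-strand reaction. But this route recovers single-stranded DNA viruses anyway, possibly because reverse transcriptase copies them and leftover primer supplies the other tag. That all happens before the sequencer. I'll draw Microviridae staying about as high.

A flat line won't prove they're truly dominant, because both preparations could inflate them. That needs qPCR on unamplified extract. Other labs report mixed outcomes, so I'll first rerun two early extracts the new way and compare.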